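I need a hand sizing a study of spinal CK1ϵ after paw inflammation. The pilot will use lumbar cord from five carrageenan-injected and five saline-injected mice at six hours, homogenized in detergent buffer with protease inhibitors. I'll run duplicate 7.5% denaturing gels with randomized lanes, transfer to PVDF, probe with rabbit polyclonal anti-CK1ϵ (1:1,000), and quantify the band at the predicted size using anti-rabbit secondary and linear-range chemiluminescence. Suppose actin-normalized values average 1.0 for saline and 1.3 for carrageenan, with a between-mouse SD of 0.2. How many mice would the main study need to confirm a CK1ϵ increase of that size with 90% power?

The calculation depends on that extra 0.3 being CK1ϵ, so it helps to follow the protein to the blot. For six hours, dorsal horn cells receive input from the inflamed paw, which is long enough for a modest change in protein abundance. During dissection, the kinase experiences a few minutes of ischaemia, and its phosphorylation can change then or in a lysate without phosphatase inhibitors. That may slightly alter its mobility, but you are measuring total protein. Kept cold with protease inhibitors and then denatured, it should reach the membrane in essentially its original amount.

Once there, it could share its position, around 47 kDa, with something else that binds rabbit immunoglobulin or the secondary. Mouse IgG heavy chain from residual blood, near 50 kDa, is the obvious candidate. However, an anti-rabbit secondary usually recognizes it weakly, and cord contains relatively little. To explain your result, the stray signal would have to rise with treatment by 30% of the entire control band, which is unlikely. Detection background shouldn't follow treatment across randomized lanes, and a constant background would shrink the apparent fold change while leaving the difference relative to the SD unchanged. A strip probed with nonimmune rabbit IgG is a cheap check, but I wouldn't expect it to alter the plan.

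A difference of 0.3 with an SD of 0.2 is a standardized effect of 1.5. For a two-sided, two-sample t test at 5% significance and 90% power, you need 11 mice per group, or 22 in total, averaging the duplicate gels to one value per mouse. Twelve per group would cover a lost sample. The pilot SD is only approximate, so if you want protection against a true SD of 0.25, use 16 per group.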